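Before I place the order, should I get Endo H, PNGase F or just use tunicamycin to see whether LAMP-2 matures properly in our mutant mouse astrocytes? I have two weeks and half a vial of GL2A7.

Order Endo H. It answers your question, because ER forms are sensitive and Golgi-processed LAMP-2 is largely resistant. With GL2A7, expect a blank lane after PNGase F, probably because its epitope depends on an N-glycan, though this may not hold in every lab. Skip tunicamycin, which blocks glycosylation and causes ER stress without reporting on maturation.

Denature about 20 µg of lysate per lane and run mock and Endo H digests for one to two hours at 37°C. Mature LAMP-2 runs around 100 to 110 kDa and may shift modestly with Endo H. A larger shift in the mutant suggests less Golgi processing, and more material collapsing to about 45 kDa suggests delayed ER exit or early Golgi processing.

If you also need the reference with all N-glycans removed, order PNGase F now with an antibody validated on deglycosylated LAMP-2. Cytoplasmic tail antibodies are good candidates, though usually isoform-specific. Include NP-40 in that digest, and check GL2A7 on it too. A size difference between genotypes that disappears with PNGase F points to altered N-glycans.

Pilot this on wild-type lysate in the first few days to confirm that GL2A7 binds after reduction and Endo H. If the mock lane fades relative to untreated lysate, omit DTT. If only the Endo H lane goes blank, get the tail antibody straight away.

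To stretch your vial, incubate in 2 to 3 mL in a sealed pouch and reuse the solution. Save a little for co-staining with calnexin, which tests ER retention without any digestion.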